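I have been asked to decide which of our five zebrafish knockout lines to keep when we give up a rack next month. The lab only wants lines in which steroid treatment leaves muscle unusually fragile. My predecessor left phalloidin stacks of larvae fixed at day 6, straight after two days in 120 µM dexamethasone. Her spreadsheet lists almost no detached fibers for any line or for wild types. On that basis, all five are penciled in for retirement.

Before I retire anything, I need to know whether a fragile line could have stood out. Larvae this age barely move, and a weakened fiber probably needs strain to pull loose. These zeros could come from sound muscle or from weak muscle that was never loaded. Recounting won't separate those possibilities. I need fresh larvae, made to swim by warming just before fixation.

1. I'll split every line and its wild-type siblings into drug and vehicle, each heated and unheated, with at least 20 larvae per group across three independent experiments. Dosing stays the same. I'll avoid any warming before dosing, since that can be protective.
2. I'll pilot the heat first, because the settings have little validation. I want slight damage in treated wild types and nearly none with vehicle. Deaths or heavy damage everywhere mean a shorter exposure. If nothing tears, I'll check fbxo32 and trim63a induction in unheated siblings before pushing harder.
3. On day 6, I'll hold the larvae awake at 39 °C for one hour, measuring the medium itself and matching volumes and timing. Unheated groups stay at 28.5 °C. I'll watch their activity, since a sluggish line could look falsely robust.
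4. I'll record deaths, and only then add 0.2 mg/mL tricaine. The larvae go promptly into 4% paraformaldehyde at 4 °C for at least 18 hours.
5. After phalloidin staining, I'll count detached fibers blind, looking for curled stumps and gaps at somite boundaries.
6. I'll compare classes of 0, 1–6, and 7 or more by chi-square test, or an exact test if counts are sparse.

A line earns its tanks if it tears more than its siblings after drug plus heat while staying nearly intact after vehicle plus heat. Tearing with vehicle would indicate weakness independent of the steroid. Since heat also acts directly on proteins, my recommendation will refer to detachment under heat challenge. Until then, all five lines stay.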